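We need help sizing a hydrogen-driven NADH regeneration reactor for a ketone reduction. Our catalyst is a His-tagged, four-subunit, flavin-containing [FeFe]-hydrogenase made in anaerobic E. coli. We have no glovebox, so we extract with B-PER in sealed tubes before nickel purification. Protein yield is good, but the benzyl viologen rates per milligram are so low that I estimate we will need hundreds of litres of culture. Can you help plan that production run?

Hold off on the run, because your estimate could be tens of times too large. Detergent extraction can deliver plenty of hydrogenase complex with little activity left. First remake it by sonication with DTT and FMN. Simple gas precautions can be enough without a glovebox.

1. Saturate every buffer with nitrogen, and flush the pellet, suspension and extract with argon.
2. For each litre of culture, use about 10 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I.
3. Sonicate under argon at about 20% amplitude, alternating 5-second bursts with 5-second rests. Keep the tip submerged and the sample below 10 °C. For 50 mL, allow about 20 minutes of pulses, stopping when released protein or activity plateaus.
4. Spin in sealed tubes at 20,000 × g for 20 minutes at 4 °C. Load promptly onto nickel resin equilibrated in the same buffer without FMN, then wash and elute.
5. Assay extract and eluate with benzyl viologen at 578 nm and 37 °C in hydrogen-saturated buffer, against a nitrogen control. Begin with about 20 µg of purified enzyme, and confirm hydrogen evolution from reduced methyl viologen.
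6. If the resin tolerates dithionite, compare buffers with and without a fresh addition. Some single-subunit hydrogenases reportedly keep better with it, but yours may differ.
7. Measure NADH formation under reactor conditions with any required partners, since dye rates do not establish it. Litres of culture needed then equal the required NADH production rate divided by the NADH-forming activity recovered per litre, with a margin for decay.

This recommendation derives from one enzyme, and the damage could reflect detergent, oxidation or cofactor loss, so change the buffer along with the lysis. Should production require chemical lysis, first halve a pellet and compare both methods with the same additives.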